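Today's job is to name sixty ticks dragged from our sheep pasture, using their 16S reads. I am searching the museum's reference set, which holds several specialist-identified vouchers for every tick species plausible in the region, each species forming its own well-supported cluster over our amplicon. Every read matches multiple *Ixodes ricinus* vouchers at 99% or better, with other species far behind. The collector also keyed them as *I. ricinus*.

Can I take the top hits? Even a perfect mitogenome match misleads when the record carries the wrong name, especially if the true species is missing from the database. I would then need to see where that exact region clusters and which alternatives are represented.

Here, both questions are already answered. The museum set covers the plausible species, and its independently identified vouchers group correctly over my amplicon. My reads match several of them, and morphology agrees. I will enter all sixty as *I. ricinus* and note the database version.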